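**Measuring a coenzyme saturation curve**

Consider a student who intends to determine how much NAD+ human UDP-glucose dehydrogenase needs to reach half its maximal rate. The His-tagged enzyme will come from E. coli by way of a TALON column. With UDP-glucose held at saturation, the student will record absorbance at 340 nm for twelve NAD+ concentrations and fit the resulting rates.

Routine purification would give an answer very roughly ten to twenty times too high. The enzyme emerges carrying UDP-4-keto-xylose, an inhibitor that causes a lag, and the shift likely arises because activating the inhibited hexamer takes more NAD+. Dialysis does not release it, and a gel does not show it. Before elution, pass 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, with no glycerol, through the column until the nucleotide peak at 260 nm has gone by. Then elute with imidazole, dialyze and use this stripped protein for the curve.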